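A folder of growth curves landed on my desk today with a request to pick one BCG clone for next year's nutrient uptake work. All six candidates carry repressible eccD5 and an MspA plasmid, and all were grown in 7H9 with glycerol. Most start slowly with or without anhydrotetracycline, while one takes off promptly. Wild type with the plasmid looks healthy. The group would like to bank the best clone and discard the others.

I should not reward speed in this broth. A lag without repression, beside a healthy wild-type porin control, is what metal sensitivity looks like in an MspA-bearing ESX-5 knockdown. The slow clones may be exactly what we intended, and the quick one may have lost porin expression or gained a suppressor.

I will rank them again in a homemade base with glycerol and tyloxapol, leaving out copper, zinc, iron, albumin and Tween. Withholding copper alone would settle nothing, because the zinc in 7H9 can inhibit by itself. Its iron does not, so 40 mg/L ferric ammonium citrate can return if everything struggles. I am extrapolating from one M. tuberculosis strain, so I will also restore each metal singly at its 7H9 level.

After three days in 100 ng/mL anhydrotetracycline, washed cells will start at OD600 0.01, with matched antibiotics and weekly redosing. A clone worth banking must match its unrepressed culture, require glycerol, remain depleted of EccD5 and retain PDIM, while a repressed empty-vector control stalls. Until then, I am keeping all six.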